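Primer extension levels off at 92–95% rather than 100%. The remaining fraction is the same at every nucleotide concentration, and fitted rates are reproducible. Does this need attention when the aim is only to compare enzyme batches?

No, a plateau of 92 to 95% is normal and fine for comparing batches. A small remainder that is independent of nucleotide concentration usually reflects unannealed primer or imperfect oligos, and it does not bias the rate as long as you fit the amplitude rather than fixing it at 100%.

For a fair comparison:

- Use one annealed substrate stock, and run a reference batch alongside each time.
- Compare active concentration too, if you will dose by protein amount. Excess enzyme can hide a partly inactive batch, whereas a burst titration or an enzyme-limiting assay will reveal it.

Look again only if the plateau drops noticeably, say below 85%, or differs between batches on the same substrate.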